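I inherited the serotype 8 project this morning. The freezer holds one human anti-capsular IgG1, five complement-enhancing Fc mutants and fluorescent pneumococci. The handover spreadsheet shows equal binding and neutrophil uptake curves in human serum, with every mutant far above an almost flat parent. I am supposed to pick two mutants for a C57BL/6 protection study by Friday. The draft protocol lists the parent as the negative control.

These curves tell me about human complement, and my mice won't have any. That flat parent could drive uptake in mouse serum and protect animals, leaving me with an exaggerated expected effect and no negative control.

I'll rescreen in 2.5% C57BL/6 serum, which should be enough with human neutrophils, beside 2.5% IgG/IgM-depleted human serum. Each needs no-antibody and irrelevant IgG1 wells, plus every candidate in heated serum (56°C, 30 minutes).

I'll titrate twofold from 8 µg/mL, opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes and fix. From raw mean fluorescence, I'll calculate parent concentration over mutant concentration at equal uptake in each serum, giving a bound if the parent never gets there.

The mouse curves will decide my picks, with preference for mutants active in both sera. I expect a smaller lead, though the evidence is thin and these curves can't set doses. I'll check bacteremia and survival by sex, with the parent at matched and triple doses. Irrelevant IgG1 becomes the negative control.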